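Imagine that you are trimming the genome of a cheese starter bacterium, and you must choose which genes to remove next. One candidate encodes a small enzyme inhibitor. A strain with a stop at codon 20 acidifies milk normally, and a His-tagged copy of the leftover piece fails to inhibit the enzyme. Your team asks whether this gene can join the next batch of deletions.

That decision depends on whether the stop really removed the function. So short a peptide can apparently work fully until you tag it, and deletion would then remove something your mutant still had. We know this from only one protein, so test yours.

Measure normalized enzyme activity with the untagged stop allele, an allele making no peptide, wild type and an empty control. Calculate (null − mutant)/(null − wild type). Near one, the fragment still works. Then put the null in milk, and approve the deletion only if that strain acidifies normally.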